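How can something be disabled and scarcely be missed? On cultured endothelial cells, two proteases trim the surface protein annexin A2 to almost the same length. Inhibit either, and a blot still shows trimmed protein, inviting the conclusion that the inhibited enzyme was doing nothing.

On a narrow beam, a mouse with poor coordination may give up walking and pull itself along on its belly. It reaches the end in about the normal time, and so is scored as unimpaired. Both tests register completion while ignoring the means.

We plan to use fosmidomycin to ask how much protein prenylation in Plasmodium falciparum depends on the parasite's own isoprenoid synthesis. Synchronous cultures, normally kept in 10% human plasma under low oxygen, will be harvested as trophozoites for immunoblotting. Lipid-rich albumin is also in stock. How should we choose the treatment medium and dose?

A prenylated protein on a blot carries no record of where its lipid originated, so another source could maintain the signal. Salvaged prenols act as the second protease or the crawl, and would lead us to underestimate dependence on synthesis.

The size of the problem has to be known separately. Plasma at 10% furnishes enough lipid, probably geranylgeraniol, that removing it lowers the growth IC50 roughly threefold. Prepare whole and delipidated medium from one donor, dialysing away solvent and restoring 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Titrate the latter around one third of the whole-plasma IC50, then blot both at matched doses. The two proteases can be almost silenced with inhibitors, but neither extraction nor the albumin silences salvage. Before crediting residual prenylation to synthesis, compare a prenol kinase knockout.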